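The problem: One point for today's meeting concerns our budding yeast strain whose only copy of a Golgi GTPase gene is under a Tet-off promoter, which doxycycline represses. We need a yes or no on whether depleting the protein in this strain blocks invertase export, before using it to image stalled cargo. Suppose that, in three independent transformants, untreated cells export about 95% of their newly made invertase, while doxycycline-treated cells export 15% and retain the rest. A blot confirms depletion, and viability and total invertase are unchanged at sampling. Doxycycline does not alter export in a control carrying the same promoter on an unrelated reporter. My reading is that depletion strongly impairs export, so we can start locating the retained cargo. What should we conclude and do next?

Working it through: The figure of 15% is the share of newly made invertase found outside the plasma membrane. It depends on the enzyme being synthesized, passing through the secretory pathway and being assigned to the correct fraction. The issue is whether anything other than impaired transport could bring it down from 95%.

Reduced synthesis or increased degradation could lower the external signal, but total invertase is unchanged and the missing material is recovered in the cells. Dying cells could stop secreting, but viability is unchanged at sampling, and lysis would tend to raise apparent export. Yeast is known to make a cytosolic form of invertase as well, yet the untreated result leaves little room for it, and explaining the shift that way would require an implausible switch between forms at constant total. Secreted invertase normally stays in the periplasm, but the 95% control value shows that the assay counts exported enzyme properly.

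Doxycycline itself, or the operation of the Tet system, might disturb secretion. The unrelated reporter control tests this and shows no effect. A chance mutation in one isolate is very unlikely to account for three independent transformants, and the blot confirms that repression actually lowers the protein.

Promoter shutoff takes hours, so the defect could be a downstream consequence of a progressively disordered Golgi. That would matter for a claim that the GTPase acts directly at a particular transport step. The present question is only whether depletion in this strain stops cargo from leaving, and a direct or indirect effect gives the same answer. The residual export could reflect remaining protein or a bypass route, which is consistent with the proposed wording of strong impairment. Where the retained enzyme sits is unknown, and that is what the imaging is meant to establish.

The answer for the meeting is yes, with high confidence: depletion strongly impairs invertase export in this strain. No further control is needed first, and localization of the retained cargo should begin under the same depletion conditions and sampling time.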